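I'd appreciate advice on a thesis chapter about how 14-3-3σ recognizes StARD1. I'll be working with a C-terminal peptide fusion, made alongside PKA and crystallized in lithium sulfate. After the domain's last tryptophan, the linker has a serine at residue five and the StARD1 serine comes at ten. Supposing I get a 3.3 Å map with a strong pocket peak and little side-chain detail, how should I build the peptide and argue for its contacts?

Base the chapter on a traced connection from the folded domain to the pocket. The peak alone cannot identify StARD1: it could be sulfate, and a linker can occupy an adjacent dimer's groove in reverse, though the structural support for that is slim. Modeling from a standard complex would hide either case.

Leave the peptide out of the map calculation, generate symmetry neighbors, and follow each groove's occupant separately. With the tryptophan as zero, allow 3.8 Å per residue between alpha carbons. Beyond 19 Å, serine five is out of reach. Within 19 Å, either serine could fit.

Given your weak side chains, build five and ten in each direction, refine them under one protocol, and show their omit maps together.

If ten does not bind forwards, map the phosphates by mass spectrometry. Improve StARD1 phosphorylation first if it is missing. Try replacing linker serines if they carry phosphate; otherwise retrace and try sulfate-free conditions. Describe unresolved grooves as ambiguous, and write up StARD1 contacts where ten traces forwards.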